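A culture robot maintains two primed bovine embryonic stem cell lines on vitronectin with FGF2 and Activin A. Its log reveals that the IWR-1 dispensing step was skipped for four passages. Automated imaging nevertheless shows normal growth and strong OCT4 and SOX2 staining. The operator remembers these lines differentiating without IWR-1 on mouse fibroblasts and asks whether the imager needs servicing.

**What does the absence of fibroblasts change?**

It probably removes the WNT that IWR-1 counters, so the staining may well be real.

**How should the operator test this?**

Carry both lines for four to five passages with 2.5 µM IWR-1, 3 µM CHIR99021 (a WNT activator), both or neither, alongside withdrawal on feeders. Expect marker loss only with CHIR99021 alone and on feeders.

**Can the dispensing step be deleted?**

It should stay for now. Evidence is short term and results differ between labs, so first check these lines' long-term stability, karyotype and differentiation.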